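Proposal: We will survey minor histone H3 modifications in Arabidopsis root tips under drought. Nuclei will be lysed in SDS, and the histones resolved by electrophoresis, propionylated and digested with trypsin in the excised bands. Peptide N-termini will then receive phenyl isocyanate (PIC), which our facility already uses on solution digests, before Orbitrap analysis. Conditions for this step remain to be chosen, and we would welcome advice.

Review: The facility's experience comes from clean solutions, whereas your peptides will have been washed out of a solid support. Whatever washes out with them may compete for a reagent, so a dose that is normally ample can leave a reaction unfinished.

For histone peptides from gels, the usual solution recipe, 1% PIC for 60 minutes, does fall short, although nobody has established that carryover is why. I suspect that root histones will behave likewise. Each peptide would then appear in two forms, with a weakened labeled peak, and the minor modifications you want could be scored as absent.

Please specify both more reagent and more time, since a longer incubation by itself isn't known to suffice. Extract with 50% and then 100% acetonitrile, omitting formic acid. Concentrate below 3 µl, make up to 9 µl with water, and add 1 µl of 1 M triethylammonium bicarbonate to reach pH 8.5. Add 3 µl of fresh 5% (v/v) PIC in acetonitrile in a fume hood, and incubate for 90 minutes at 37 °C. These conditions come from one laboratory, so include a pilot on spare root bands, searched with PIC as a variable modification to reveal what remains unlabeled.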